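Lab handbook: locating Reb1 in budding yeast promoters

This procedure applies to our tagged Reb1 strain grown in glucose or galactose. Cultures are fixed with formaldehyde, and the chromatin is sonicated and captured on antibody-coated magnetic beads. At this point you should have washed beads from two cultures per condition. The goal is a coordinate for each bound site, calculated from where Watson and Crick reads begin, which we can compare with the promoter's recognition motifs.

A quick library made by tagmenting these beads can show convincing peaks with unreliable centers. Tn5 can place both strands' 5′ ends on either side of Reb1 and favor long fragments, so resolution suffers.

1. Confirm that shearing was short and consistent, because the breakpoints set the resolution.
2. Elute, reverse crosslinks, purify, end-repair, A-tail and **ligate adapters with T4 DNA ligase**, then index by PCR. This matters most, because it preserves ends that bracket the protein.
3. Remove dimers, by gel if necessary, while keeping short inserts, which locate sites best. Sequence paired-end to measure their lengths.
4. Plot each strand around strong, isolated motifs over 200 bp and 2 kb, since narrow views hide shoulders. Evidence covers few factors, so confirm that Watson ends lie left and Crick ends right.
5. Take (Watson mode + Crick mode)/2, because the site lies between the lobes.
6. Derive a tolerance from summit-to-motif distances and replicate agreement. Report more closely spaced candidates as unresolved, because the data cannot separate them.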